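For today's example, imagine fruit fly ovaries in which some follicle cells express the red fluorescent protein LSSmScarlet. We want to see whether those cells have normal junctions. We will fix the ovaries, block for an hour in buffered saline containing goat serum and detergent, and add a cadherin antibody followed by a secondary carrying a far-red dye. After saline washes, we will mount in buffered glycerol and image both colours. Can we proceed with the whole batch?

Notice what this block is made of: serum, detergent and saline. Its purpose is to reduce nonspecific antibody binding. The secondary carries its own dye, so no enzyme has to develop the signal, and hydrogen peroxide appears nowhere in the procedure.

I point that out because histologists use the word "block" for another treatment as well. Before staining with horseradish peroxidase, they suppress the tissue's own peroxidase, often with 0.3% hydrogen peroxide for 15 minutes. That exposure wipes out the fluorescence of purified LSSmScarlet in solution. The outcome in fixed tissue is less certain, so someone who needs the red signal after such a treatment should compare spare samples before and after peroxide, alongside a buffer control.

Our ovaries never meet that reagent. However peroxide acts on the protein, it has to be there to do it, and so that comparison would add nothing to this experiment. We block with serum, stain the whole batch as planned, and score the junctions in the red cells.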